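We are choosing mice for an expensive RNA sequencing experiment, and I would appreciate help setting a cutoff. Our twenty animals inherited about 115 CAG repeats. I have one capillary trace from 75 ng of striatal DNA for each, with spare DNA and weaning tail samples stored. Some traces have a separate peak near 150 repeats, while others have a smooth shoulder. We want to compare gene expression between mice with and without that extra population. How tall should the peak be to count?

Before choosing a height, find out whether the same mice show that peak when you amplify their DNA again. Otherwise you may pay to compare groups assigned by chance.

Your input holds about 10,000 genomes, but possibly few long templates amplify. The sampling coefficient of variation is about 1/√(Nef), where N is input copies, e is the amplifying fraction and f is the peak's share. A 4% peak would vary by 5% if every copy amplified, but by 50% if one in a hundred did. That explanation is unproven and the direct evidence is slim, so begin with a pilot.

Amplify a few representative samples about eight times each, including both trace shapes. Reinject one product several times to see what the instrument contributes.

Next comes the essential part. Give all twenty mice, including the smooth ones, at least three to five independent PCRs with separate capillary runs. Treat that as a starting number, and raise it to (s/d)² if the pilot standard deviation s and desired standard error d require it.

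Use the weaning tails to establish inherited length and the width of a single stutter cluster. Scale each brain trace to unit area, and add Gaussians to its envelope until they explain about 98%. Match components between reactions with a tolerance much smaller than their separation. For each, record the mean and standard deviation of position, height and area, plus the number of reactions showing it. Flag any that come and go or disappear in the average.

Rerun several samples at 225 ng, where a real peak should hold its position. Also amplify known mixtures of two lengths to see how much the longer allele is undercounted.

Assign groups only if the peak is reproducible within animals. If it is not, report averaged distributions and select mice by their mean expanded fraction.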